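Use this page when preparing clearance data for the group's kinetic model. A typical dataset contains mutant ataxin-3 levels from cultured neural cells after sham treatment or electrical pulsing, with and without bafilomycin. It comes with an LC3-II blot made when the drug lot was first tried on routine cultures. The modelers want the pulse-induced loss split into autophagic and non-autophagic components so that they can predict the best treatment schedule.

The only blot showing that the drug works comes from cells that were never pulsed. Stimulation can abolish most of bafilomycin's LC3-II accumulation. Assigning all the loss that survives the drug to other pathways could therefore build a false rate into every prediction.

1. Set up vehicle-sham, drug-sham, vehicle-pulsed and drug-pulsed dishes in independent replicates. Use the ataxin-3 line, ideally alongside empty-vector cells, since the construct may influence the outcome.
2. Leave bafilomycin on throughout, pulsing for the final two hours of a six-hour exposure. Washing it out would confound the test.
3. Collect everything the moment pulsing finishes. Waiting could allow markers to rebound and make an interrupted block look continuous.
4. Measure ataxin-3 and LC3-II relative to a loading control. Include p62 only for support, as its smaller response is easily overlooked.
5. Verify that the drug elevates LC3-II under sham, then compare the two drug arms. Calculate R = (drug-pulsed − vehicle-pulsed) / (drug-sham − vehicle-sham), which accounts for shifts in baseline.
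6. If R is near one with tight replicates, proceed with the standard inhibitor comparison. If it is well below one given the scatter, withhold the split, because the block is unverified.
7. Investigate a low R, which could reflect resumed degradation, reduced autophagosome formation, inactivated drug or injured cells. Assess viability and read lysosomal acidity with a pH-sensitive probe. Pulse cell-free medium containing the drug, then transfer it to fresh cells to see whether it still works.
8. Try an adjusted dose, lysosomal protease inhibitors or ATG7 depletion. Validate each during pulsing before its data enter the model.

The evidence for interference is narrow, and steps 7 and 8 are reasoned but untested suggestions. A low R proves neither restored proton pumping nor autophagic clearance.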